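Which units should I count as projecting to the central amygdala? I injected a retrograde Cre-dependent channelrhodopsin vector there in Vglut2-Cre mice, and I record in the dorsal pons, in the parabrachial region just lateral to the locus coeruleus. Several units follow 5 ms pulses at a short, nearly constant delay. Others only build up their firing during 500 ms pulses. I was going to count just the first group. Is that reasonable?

**Best answer:** Late light-evoked spikes can reflect either a small photocurrent or synaptic drive. They can count as direct in the locus coeruleus when only noradrenergic cells express opsin, since those apparently inhibit their neighbours (results vary among labs, so test that before using it).

Your Vglut2-Cre line puts opsin in glutamatergic cells, which can excite unlabelled neurons. Go ahead as planned: require short latency, low jitter, reliable firing and matching waveforms with the 5 ms pulses, and leave the gradual responders out.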